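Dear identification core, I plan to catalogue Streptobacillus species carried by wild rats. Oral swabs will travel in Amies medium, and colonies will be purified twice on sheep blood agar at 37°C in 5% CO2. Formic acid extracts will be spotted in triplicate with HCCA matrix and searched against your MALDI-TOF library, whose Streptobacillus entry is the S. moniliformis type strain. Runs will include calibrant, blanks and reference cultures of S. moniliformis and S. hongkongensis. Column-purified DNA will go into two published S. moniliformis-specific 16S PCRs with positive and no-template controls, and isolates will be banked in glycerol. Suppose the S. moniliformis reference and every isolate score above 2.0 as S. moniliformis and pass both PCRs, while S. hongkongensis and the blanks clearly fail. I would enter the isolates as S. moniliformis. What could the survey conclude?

Suppose we travel with a Streptobacillus from a wild rat's mouth, and suppose it is S. notomytis or S. ratti, both close relatives of S. moniliformis carried by rats. At what step would it reveal itself?

First it waits in Amies medium and then competes with faster growers on blood agar. Being fastidious, it could be lost at either stage. That limits claims about absence, but cannot give a recovered isolate the wrong name. Two purifications make mixed cultures unlikely, and the strong scores and clean blanks argue against deteriorated colonies or reagent contamination.

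Next we extract its abundant proteins, largely ribosomal, many of which have the same masses as those of S. moniliformis. The library offers only one Streptobacillus to match. A close relative could plausibly score above 2.0, with no correct entry available to outscore it. Triplicate spots would simply repeat that answer.

Then its DNA meets the primers. The 16S gene differs very little among these species, so assays described as specific can amplify close relatives too. Both PCRs examine that same conserved gene, and their agreement with the spectrum adds little, because all three tests can miss the same distinction. Labs have had mixed results, though, on whether close relatives really slip through these tests.

Does the failure of S. hongkongensis rescue us? It shows that the tests reject a fairly distant relative, but leaves the nearest ones untested. Our organism could therefore reach the freezer under the wrong name with every control behaving perfectly, hiding the very diversity we set out to catalogue.

I am fairly confident that these results support only Streptobacillus belonging to S. moniliformis or a closely related species. The isolates may all be S. moniliformis, but the risk of merging species is substantial. I would make one change before entering names: sequence a more discriminating gene, such as gyrB, from each banked isolate and compare it with type-strain sequences across the genus, including S. notomytis, S. ratti and S. felis.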